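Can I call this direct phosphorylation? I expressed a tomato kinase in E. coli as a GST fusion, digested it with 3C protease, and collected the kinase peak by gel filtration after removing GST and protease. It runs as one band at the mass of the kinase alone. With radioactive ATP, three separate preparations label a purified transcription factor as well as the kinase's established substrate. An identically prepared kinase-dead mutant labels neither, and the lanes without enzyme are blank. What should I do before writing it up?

Best answer: A labelled band reports the activity of the whole enzyme preparation, including anything fused to the kinase. A GST fusion can label a protein that the free kinase does not, while treating its established substrate normally. A kinase-dead mutant misses this because it loses both genuine and tag-enabled activity. When the evidence comes only from a fusion, you therefore need to cleave or swap the tag and compare both substrates side by side.

Your GST came off before the assay, and your gel confirms it. The enzyme that labelled the transcription factor was already untagged, so you can go ahead with the ordinary analysis.

1. Align the autoradiograph with the stained gel. Confirm that the label sits on the transcription factor, since kinases often label themselves too, and that the control lanes contain equal amounts of substrate.
2. Choose enzyme amounts and reaction times for which the signal rises linearly, titrating if you have not already done so. Use an unsaturated exposure.
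3. Compare the two substrates at matched molar concentrations, with the same enzyme concentration, reaction time and exposure.
4. Subtract the corresponding no-enzyme background from each band, then divide the transcription factor's signal by the established substrate's signal.
5. Report that ratio and its spread across your three preparations, and show the kinase-dead lanes alongside it. Readers can then judge whether this is an efficient reaction or a marginal one.

You can write that the kinase directly phosphorylates the transcription factor in vitro, with the relative efficiency you measured. There is no need to build a differently tagged construct. Whether the reaction happens in tomato cells is a separate question that needs experiments in cells.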